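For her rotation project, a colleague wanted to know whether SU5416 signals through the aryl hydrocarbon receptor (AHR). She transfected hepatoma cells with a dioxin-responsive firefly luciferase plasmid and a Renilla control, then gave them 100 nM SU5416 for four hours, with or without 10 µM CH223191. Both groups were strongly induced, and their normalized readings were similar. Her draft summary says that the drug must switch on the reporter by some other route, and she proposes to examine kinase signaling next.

Her conclusion does not follow. SU5416 needs AHR yet largely resists CH223191 in this type of assay, so similar readings are expected even at a hundredfold excess. Before pursuing kinases, she should titrate the antagonist against SU5416 and 1 nM TCDD in parallel. That local check matters because the evidence is narrow and findings vary among labs. If neither is inhibited, she should troubleshoot the assay. If only TCDD is inhibited, she should test SU5416 in AHR-deficient and receptor-restored cells, where induction should disappear and return with the receptor.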